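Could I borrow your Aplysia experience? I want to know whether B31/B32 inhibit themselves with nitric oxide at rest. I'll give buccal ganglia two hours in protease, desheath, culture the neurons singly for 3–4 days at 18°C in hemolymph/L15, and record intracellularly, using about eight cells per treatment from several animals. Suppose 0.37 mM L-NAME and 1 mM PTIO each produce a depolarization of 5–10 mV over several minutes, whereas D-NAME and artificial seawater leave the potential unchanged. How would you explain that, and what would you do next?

Your two drugs remove NO in different ways, with L-NAME blocking synthesis and PTIO scavenging the product. Both were developed largely in mammalian systems, but they rely on arginine-dependent synthesis and NO chemistry that Aplysia shares. Side effects would require two unrelated compounds to produce similar depolarizations while D-NAME did nothing, which is unlikely.

Culture is the more relevant concern, because it assumes that a neuron keeps its native properties. Axotomy can increase NO synthase expression, and L15 supplies plenty of arginine, so the size of the effect could change. However, identified Aplysia neurons generally retain much of their character over a few days. Culture would have to create the whole pathway's resting activity to mislead you qualitatively, and nothing here indicates that.

I would explain the result as tonic self-inhibition: the isolated neurons make NO, which holds them roughly 5–10 mV more negative than they would otherwise sit. Next, apply both drugs to B31/B32 in freshly dissected ganglia, with spiking and synaptic transmission suppressed, to confirm that the tone exists there. In culture, check that an NO donor reverses the L-NAME response, then use voltage clamp and a guanylyl cyclase inhibitor to identify the current and test whether cGMP mediates it.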